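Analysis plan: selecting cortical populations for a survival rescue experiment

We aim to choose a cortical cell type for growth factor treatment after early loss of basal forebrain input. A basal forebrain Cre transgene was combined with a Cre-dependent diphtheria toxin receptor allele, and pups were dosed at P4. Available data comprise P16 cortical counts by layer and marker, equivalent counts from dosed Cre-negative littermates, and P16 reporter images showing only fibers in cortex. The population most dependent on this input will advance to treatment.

Ranking by depletion alone could select cells that the toxin killed directly, wasting the rescue experiment. Recombined cells can stop fluorescing detectably, so the P16 images do not establish who was vulnerable at injection.

Eligibility will therefore depend chiefly on a new reporter map from toxin-free P4 pups. Any cortical population with labeled somata, however weak, will be held back, as low receptor levels can kill. Populations without label at P4 will supply the specificity controls.

A dosed cohort will be sampled at one-day intervals until P16 for cell death and microglial accumulation. Direct losses can surge after five or six days and promptly subside, although that estimate is tentative and comes from a different line.

We will rank eligible populations by 100 × ablated count / dosed Cre-negative count, measured across all layers in strips of identical width. The lowest survivor percentage identifies the leading candidate. It will advance if driver-independent basal forebrain ablation reproduces its deficit and selective removal of any early-labeled, unintended population does not.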